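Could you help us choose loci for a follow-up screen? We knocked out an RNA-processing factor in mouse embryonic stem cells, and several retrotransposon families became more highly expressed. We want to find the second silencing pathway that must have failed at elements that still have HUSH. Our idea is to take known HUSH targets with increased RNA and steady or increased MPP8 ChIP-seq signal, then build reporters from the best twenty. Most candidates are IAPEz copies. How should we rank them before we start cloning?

First establish that those elements really retain HUSH, because the whole screen depends on it. MPP8 has a second mode of binding outside the complex, especially at LTRs occupied by TRIM28. IAPEz can be a true HUSH target and still gain MPP8 as HUSH leaves. Your filter could select exactly those copies and send you searching for a second pathway when HUSH loss might explain their expression.

1. Put an epitope tag on endogenous TASOR, which defines the complex and has unreliable antibodies. Profile it with MPP8 in both wild-type and knockout cells. This is the experiment to fund first. Obtain TRIM28 profiles as well.

2. Sort wild-type peaks into those with both subunits and those with only MPP8. Draw candidates from the first group, without using H3K9me3 as evidence of membership.

3. Group the candidates by TRIM28 co-occupancy, repeat family and H3K9me3 status. Never average LTRs with LINE-1s, which may respond in the opposite direction.

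4. Calculate normalized log2(knockout/wild type) for both subunits. Reclassify elements with reduced TASOR as having lost HUSH, however strong their MPP8. Where MPP8 increases on them, record a gain in independent binding.

5. Use the MPP8-only group as a control. If its TRIM28-bound members gain signal too, the increase on your candidates probably reflects something outside HUSH.

6. Check subunit levels by immunoblot, their association by co-immunoprecipitation, and LINE-1 ORF1 protein as a sign of failing repression.

7. Keep individually mappable copies whose TASOR signal is maintained across replicates, and rank those by RNA increase. Clone from the top.

There is no general factor for converting your existing MPP8 values, and your knockout may behave differently from WDR82 loss, where this discrepancy is known. If few candidates survive, test HUSH recruitment before building the screen. Without TASOR data, treat retention at the TRIM28-bound copies as an open question.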